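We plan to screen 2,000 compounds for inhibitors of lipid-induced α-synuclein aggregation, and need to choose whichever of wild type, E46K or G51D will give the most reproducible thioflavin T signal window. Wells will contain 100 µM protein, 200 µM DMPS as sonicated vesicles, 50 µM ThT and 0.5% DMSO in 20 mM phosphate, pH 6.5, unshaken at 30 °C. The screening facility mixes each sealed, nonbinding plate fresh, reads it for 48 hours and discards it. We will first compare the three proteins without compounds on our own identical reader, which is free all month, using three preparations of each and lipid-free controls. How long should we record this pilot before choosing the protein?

The facility mixes each plate fresh and discards it at 48 hours, so the protein you choose has to give its signal window within that time. The issue is whether anything later could change your choice.

Once mixed, some protein binds the DMPS vesicles while most stays free, since two lipids per protein is far too little to bind it all. Nuclei can form on the membrane and grow from that free pool. The mutations can alter both binding and growth, so I would not assume a ranking. Protein could also be lost to the walls or aggregate at the air surface, but nonbinding plates and no shaking limit this, and your lipid-free controls should expose any resulting signal.

The growing aggregates then bind ThT. One variant may remain in its lag phase at 48 hours and become the brightest on day five, but the facility would never see that. Early protein-lipid fibrils might also mature into forms with different fluorescence. If that happens within two days, your pilot will capture it, and otherwise it happens after the screening plates are thrown away.

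A curve need not reach its plateau to be useful, either. You would want the plateau for fitting a mechanism, but a rising signal can reveal inhibition provided it is reproducible, which your three preparations will test. Evaporation should be modest in sealed plates at 30 °C, and the identical reader makes the comparison transferable. Having it free all month does not make later readings relevant.

Record for 48 hours from mixing, with the 0.5% DMSO included as planned. Choose the protein with the best separation from its lipid-free control, relative to the scatter across wells and preparations, at a common time within that period. My one precaution is to use separately sonicated vesicles for each round of preparations, so that a lucky lipid batch cannot pick the winner. I am very confident that this duration is right.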